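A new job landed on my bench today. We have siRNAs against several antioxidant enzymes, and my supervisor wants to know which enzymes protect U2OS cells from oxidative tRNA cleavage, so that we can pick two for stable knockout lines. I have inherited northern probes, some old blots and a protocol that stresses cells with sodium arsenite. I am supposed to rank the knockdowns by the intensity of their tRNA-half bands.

I should run this screen with 100 µM menadione for 2 hours. That choice matters more than anything else, because the ranking is only useful if the cleavage depends on oxidation. Arsenite cuts around 1–2% of tRNA whether or not the antioxidant N-acetylcysteine (NAC) is present, so a protective enzyme could look irrelevant. Menadione's effect disappears with NAC.

It also gives a stronger band. Menadione both frees RNases from the inhibitor RNH1 and oxidatively inhibits RTCB, a ligase thought to mend the nicks. Arsenite only frees the RNases, while hydrogen peroxide only stops the ligase.

Results from other groups are mixed, so I'll validate this in our stock first.

1. I'll harvest RNA after two hours of vehicle, 5 mM NAC, menadione, or menadione plus NAC.
2. I'll probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. NAC ought to erase the induced signal.
3. I'll repeat the rescue with a non-thiol antioxidant, since NAC might simply be consuming menadione.
4. I'll reprobe for precursor tRNA-Tyr fragments. These build up when RTCB cannot join the exons, sometimes within 15 minutes.
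5. I'll express C-terminally His-tagged angiogenin for 48 hours, apply the stress, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. A drop in RNH1 per recovered angiogenin means release.

If I get precursor fragments but no halves, the RNases are probably still inhibited. Modest halves with no precursor fragments would point to active RTCB. In either case I'll adjust dose and time.

Then I can rank the knockdowns against a non-targeting siRNA, with an antioxidant rescue for each hit. When I write this up, I mustn't name angiogenin as the cutter without depleting it, or claim that NAC's failure rules out all redox effects of arsenite.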